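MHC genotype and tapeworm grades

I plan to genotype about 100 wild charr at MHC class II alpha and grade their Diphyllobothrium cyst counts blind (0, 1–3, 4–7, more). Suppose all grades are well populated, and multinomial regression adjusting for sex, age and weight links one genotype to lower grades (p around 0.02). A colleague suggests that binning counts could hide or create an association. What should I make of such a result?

The natural reading is that fish with this genotype carry fewer Diphyllobothrium cysts than others of the same sex, age and weight.

Could the grading undo that? Binning does discard information, since a fish with 8 cysts scores the same as one with 40. That usually costs some power, and could hide a difference confined to the top grade. But you are supposing that an association was detected, and with every grade well populated, the scale separates light from heavy infections usefully.

Creating an association is much harder. If genotypes have the same distribution of counts, they also have the same expected proportions in any fixed set of bins. You would need to choose cut-offs after seeing which gave the best p value, let knowledge of genotype influence borderline scores, or have grades so sparse that the fit became unreliable. Your cut-offs are set beforehand, grading is blind and the grades are well filled. Grouping also prevents a few very heavily infected fish from driving the result, which is useful with such skewed counts.

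So binning gives you no reason to discount the finding. With about 100 fish and p around 0.02, you would have moderate evidence that this genotype is associated with a lower cyst burden after adjustment for sex, age and weight, and you can report it that way.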